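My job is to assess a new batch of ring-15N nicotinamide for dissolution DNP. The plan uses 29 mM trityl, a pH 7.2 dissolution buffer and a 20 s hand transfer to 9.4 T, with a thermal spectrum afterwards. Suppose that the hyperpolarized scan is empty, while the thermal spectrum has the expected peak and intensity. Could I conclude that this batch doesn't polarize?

Poor isotope enrichment would be everyone's first thought, but a full-sized thermal peak would exclude it.

My difficulty is that I'd be judging the start of a process from its end, with an unobserved low-field interval between. Polarization that decays on the way looks exactly like polarization that never formed, and a respectable high-field lifetime offers no guarantee.

Neutral nicotinamide's ring nitrogen can relax within a few seconds out there, possibly through proton exchange. An excellent batch could therefore give an empty scan, and I'd reject it wrongly.

A fair test needs the solid-state signal, followed by dissolution in ordinary water with 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, set to pH 13. At a final pH of 12–13, the label can survive without a transfer magnet or protective additive. Its lifetime keeps lengthening far beyond the pKa of 3.35. D2O is no substitute, and can reduce T1 and polarization in base. Not every lab finds the same, so I'll check both pH conditions here. If the alkaline run gives a strong peak, the batch polarizes.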